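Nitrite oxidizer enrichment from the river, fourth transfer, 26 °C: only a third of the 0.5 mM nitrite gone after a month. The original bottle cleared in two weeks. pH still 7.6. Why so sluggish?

My best bet is that the transfers have diluted out something the river sample supplied, such as trace metals, vitamins, helper bacteria or particles to grow on. Next is too small an inoculum, since nitrite oxidizers stick to sediment and glass and get left behind. Third, 26 °C may be too warm over repeated transfers, especially for Nitrotoga, which often prefers about 22 °C or below.

Keep the current bottle, scrape and mix it, and set up duplicates with 10% inoculum and 0.3 mM nitrite, shallow and dark. Compare an unchanged control with these treatments:

- Add fresh trace elements, including iron and molybdenum, plus vitamin B12 and 10% filter-sterilized river water. If this helps, supplement routinely.
- Use a 30% inoculum with settled material and a little sterile sand. It should start about three times faster anyway, so look for a rate that keeps rising.
- Incubate at 18 to 20 °C, and move the line there if it overtakes the control.

Measure nitrite twice weekly for three to four weeks, and confirm that nitrate appears. If your medium has no carbonate, add 1 to 2 mM bicarbonate throughout.

In future, let each bottle clear two or three nitrite doses before transferring, because one dose builds very little biomass. If nothing improves, refeed your earliest bottle or resample, and run it nearer river temperature.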